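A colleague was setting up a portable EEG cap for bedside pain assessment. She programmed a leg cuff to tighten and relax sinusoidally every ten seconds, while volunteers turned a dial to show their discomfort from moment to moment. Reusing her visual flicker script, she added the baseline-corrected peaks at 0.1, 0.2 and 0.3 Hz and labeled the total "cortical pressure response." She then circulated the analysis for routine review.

That total may include the work of turning the dial. Continuous rating can create harmonics while leaving the fundamental nearly unchanged. She should first remove brief responses that recur each cycle, since they mimic an oscillation, and then take log power at 0.1 Hz minus the mean of its two neighboring bins. If nothing reliable remains, she should say so. A harmonic belongs in the score only if it survives in dial-free runs, which should also supply its value. Evidence for pressure is thin, so even her fundamental is provisional until she has those runs.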